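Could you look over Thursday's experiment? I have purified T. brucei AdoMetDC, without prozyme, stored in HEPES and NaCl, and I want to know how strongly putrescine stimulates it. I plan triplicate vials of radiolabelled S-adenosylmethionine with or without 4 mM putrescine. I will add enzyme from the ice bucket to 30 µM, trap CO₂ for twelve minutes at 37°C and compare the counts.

Adding enzyme last assumes that putrescine works instantly, but this enzyme seems to activate slowly even at 4 mM. Your twelve minutes could therefore understate the effect.

Reverse the order. Hold enzyme with putrescine, and enzyme with buffer, capped at 37°C for two hours. Then start both with a little warm substrate, keeping putrescine constant, and take the ratio of blank-corrected rates. Basal activity reportedly survives this unchanged. The timing is only lightly documented, so sample both arms over three hours to confirm a stimulated plateau and a steady control.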